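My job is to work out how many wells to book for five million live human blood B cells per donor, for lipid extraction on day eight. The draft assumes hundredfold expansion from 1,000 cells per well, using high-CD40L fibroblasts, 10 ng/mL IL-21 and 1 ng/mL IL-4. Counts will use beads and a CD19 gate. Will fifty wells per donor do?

Feeders won't pad the counts, since the gate excludes them. But my arithmetic applies a single growth factor to a mixture of stimuli. When ingredients interact, a yield belongs to one exact combination, and even a small addition can invalidate it.

A hundredfold is about the best these feeders give with IL-21 alone. Our IL-4 looks trivial, yet that dose can lower viability and yield, particularly with high CD40L, possibly by setting DNA repair against division. Fifty wells would probably leave me short, and extra donors would only repeat the shortfall.

So I'll fix the recipe before booking. If we wanted IgE, I'd retain IL-4 and budget around plentiful low-expressing feeders. We only want material, so I'll strike it out and keep 10 ng/mL IL-21. Then I'll measure day-eight live yield per well in several donors, and divide five million by a figure from the low end of that range.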